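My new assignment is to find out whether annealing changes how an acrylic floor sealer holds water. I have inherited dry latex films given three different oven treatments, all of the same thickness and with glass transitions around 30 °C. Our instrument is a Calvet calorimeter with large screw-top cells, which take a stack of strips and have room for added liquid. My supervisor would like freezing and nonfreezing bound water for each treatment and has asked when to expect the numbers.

I need to ask for more than a week. It is tempting to put dry strips and water in a cell and start cycling, but a bigger cell does nothing to speed water into the polymer. I could lose the cold freezing peak altogether and up to half the bound water. Annealing may also change the uptake rate, so I could mistake slower wetting for lower capacity.

1. I will weigh the dry strips today and put each treatment in its own jar of excess deionized water for seven days at room temperature. Everything else depends on this.

2. I will blot and weigh companion strips every day. If any treatment keeps climbing, I will describe the comparison as one at a fixed soak time.

3. I will seal the soaked strips in cells, recording wet minus dry mass as total water.

4. I will heat, cool and heat between −60 and 60 °C, then measure the next cooling, since melting merges the two freezable populations. The usual rate is 5 °C/min, but these cells need a slower ramp, which I will keep identical throughout.

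5. I will integrate the free-water exotherm and the colder bound-water signal, including any split. In small pans these lie near −20 °C and between −40 and −50 °C, though my larger samples may start freezing warmer.

6. I will divide the heats by 334 J/g and say so, because supercooled water releases less and this choice inflates bound water. Total minus free water gives bound water, and removing the freezing bound portion leaves nonfreezing water. Each gets divided by dry mass.

7. I will check that bound water roughly follows weight gain, and soak longer wherever the cold peak is missing.

Support for seven days comes from only a few related acrylics, so I will leave extra strips immersed for a second week to test it on mine.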